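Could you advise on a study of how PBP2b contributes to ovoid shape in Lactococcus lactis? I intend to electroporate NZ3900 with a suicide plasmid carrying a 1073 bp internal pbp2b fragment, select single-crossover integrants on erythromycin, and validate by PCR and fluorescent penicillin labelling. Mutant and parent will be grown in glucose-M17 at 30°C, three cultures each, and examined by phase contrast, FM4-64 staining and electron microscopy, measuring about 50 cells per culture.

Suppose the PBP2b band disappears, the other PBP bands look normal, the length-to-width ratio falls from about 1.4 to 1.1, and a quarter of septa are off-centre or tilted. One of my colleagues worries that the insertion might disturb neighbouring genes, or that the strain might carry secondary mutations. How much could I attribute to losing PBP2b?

A single crossover within pbp2b splits the gene into two incomplete copies, and your labelling would confirm that active PBP2b is gone while the other PBPs remain. PBP2b is the transpeptidase for peripheral wall growth, which elongates ovococci. Without it, septal growth dominates and cells become rounder.

You could therefore confidently attribute the fall from 1.4 to 1.1 to losing PBP2b. The insertion could reduce downstream transcription, and a stray mutation is possible, but either would have to produce the very change already expected from the enzyme you know is missing. Even a polar effect on wall precursor supply would more typically cause poor growth, bulging or lysis than a simple loss of elongation.

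The misplaced septa very probably have the same cause, since a nearly spherical cell has a poorly defined long axis and equator to guide division. They may follow from the rounding, so describe PBP2b as needed for ovoid shape and accurate septum placement, without claiming that it positions the septum directly. Complementation would supply formal proof, and I would expect it to restore both.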